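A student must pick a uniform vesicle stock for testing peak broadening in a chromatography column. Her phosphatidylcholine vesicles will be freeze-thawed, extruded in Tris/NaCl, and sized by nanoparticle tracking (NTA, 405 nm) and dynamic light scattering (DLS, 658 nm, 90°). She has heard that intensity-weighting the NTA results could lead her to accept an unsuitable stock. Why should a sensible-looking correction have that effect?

**1. What does the conversion do, and why?**

In these vesicles, it leaves relative variance (RV, variance/mean²) typically about 40% below the DLS polydispersity index (PDI), with little gain in agreement between means. The likely cause is that thin-shell weighting favors a window of sizes and suppresses both tails. Alternatively, NTA may miss or undersize large vesicles, or multilamellar vesicles may break the model, making the better unconverted agreement partly coincidental.

**2. How should she assess each stock?**

Under either explanation, she should keep number weighting. After excluding short tracks, she estimates the distribution by iterative maximum likelihood from a uniform start, stopping when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. She checks its mean and RV against the DLS cumulant diameter and PDI.

**3. Suppose PDI is 0.15, unconverted RV is 0.13 and converted RV is 0.09. Does the stock qualify?**

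No. Both relevant figures exceed the 0.1 monodispersity cutoff. She should set it aside and choose a stock whose PDI and unconverted RV are both below 0.1.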